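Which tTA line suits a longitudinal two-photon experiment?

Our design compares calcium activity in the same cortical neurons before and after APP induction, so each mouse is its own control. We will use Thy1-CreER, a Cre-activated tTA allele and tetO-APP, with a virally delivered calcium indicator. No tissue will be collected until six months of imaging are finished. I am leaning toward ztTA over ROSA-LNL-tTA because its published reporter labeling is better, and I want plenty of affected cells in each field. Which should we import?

Import ROSA-LNL-tTA, and confirm APP expression in a separate small cohort before implanting any windows. With neuronal CreER and tetO-APP, it should bring cortical APP to around two or three times normal. In the same kind of cross, ztTA can produce no detectable transgene at all.

Reporter labeling shows that a converter worked with that driver and that reporter. Your animals need excision, tTA production and activation of a different responder, and any of these could fail. Your calcium indicator would glow regardless, so you could spend six months concluding that APP has no effect in mice that never expressed the transgene.

Set up five groups of roughly four animals: nontransgenics, tetO-APP alone, converter with tetO-APP, and heterozygous triples with and without tamoxifen. Dose at about eight weeks. The expression estimate applies to 180 mg/kg intraperitoneally for five consecutive days, which can cause deaths, especially in older mice, so work out tolerability with your veterinarian.

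Two weeks later, dissect the cortical area you intend to image. Look for human APP with 6E10, running a known positive lysate on the same gel. Next measure total APP with Y188, using standards covering 0.5–4 times endogenous. Calculate fold expression as (sample APP/GAPDH) ÷ (mean nontransgenic APP/GAPDH). A silent cross will read about 1.

Examine the untreated triples for leak, which would contaminate your baseline sessions. A Cre reporter is no substitute for this check. If induced triples are negative, assay stop-cassette removal and tTA RNA to find the break, or try another converter.

A two- to threefold level may serve a circuit study well, but do not count on plaques during your imaging period. Also, this recommendation reflects a single laboratory's experience, with no known mechanism. The ranking could change with constitutive Cre or another responder, so repeat the pilot whenever you swap an allele.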